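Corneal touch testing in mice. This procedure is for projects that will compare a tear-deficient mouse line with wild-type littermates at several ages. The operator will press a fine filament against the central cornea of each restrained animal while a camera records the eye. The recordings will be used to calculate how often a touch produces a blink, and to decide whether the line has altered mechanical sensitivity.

1. Fix the hold time and a brief observation window after release, so that all presses are comparable. Pilot footage showing the tip and lids may help you choose them.
2. Log blinks during pressure separately from blinks just after release. In male Wistar rats, a week after losing both lacrimal glands on one side, the dry eye blinks less than sham under pressure but often blinks on release. A single tally turns that reduction into apparent hypersensitivity. This isn't established in mice, so check your line.
3. At each age, calculate the percentage of presses with a pressure blink, a release blink, and either. Count a press only once in the last, pooled figure.
4. Compare release blinks with blinks in untouched intervals of equal length, because dry eyes blink more unprompted.
5. Compare genotypes on both the pressure and pooled figures, since neither is established as the true measure. If they agree, state your rule and proceed. Otherwise, report both, and do not call the line hypersensitive from the pooled figure alone.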